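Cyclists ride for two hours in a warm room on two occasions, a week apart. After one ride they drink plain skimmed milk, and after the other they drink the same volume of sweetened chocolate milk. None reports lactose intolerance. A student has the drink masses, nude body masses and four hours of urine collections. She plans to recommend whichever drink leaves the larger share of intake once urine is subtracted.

**Question 1. Why might her calculation choose the wrong drink?**

It treats water lost in stool as retained. Hard exercise may impair carbohydrate absorption, even in people who normally tolerate milk, and unabsorbed sugar holds water in the bowel. The chocolate milk could therefore produce less urine but enough extra stool to cancel or reverse that saving. Testing the same cyclists twice cannot remove an error that depends on the drink.

**Question 2. How should she run the comparison?**

Above all, she should collect stool separately from urine after each drink, weigh it and note its consistency. Water intake is drink mass minus solids, plus water from food and other drinks. She should also log lactose content and carbohydrate per kilogram of body mass. Then she calculates:

Retained water = water intake − urine − (stool mass × water fraction) − sweat and respiratory losses.

She can find the fraction by drying samples, or try 0.75 to 0.90.

After a day of meals low in fermentable carbohydrate, she should record breath hydrogen and gut symptoms at baseline and half-hourly for at least four hours, then ask about later diarrhoea. A rise above 10–20 ppm suggests malabsorption but does not measure water loss.

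She should plot each cyclist's difference between drinks, entering zero stool when none was passed, because a few riders can drive the mean. Nude mass change, plasma osmolality and plasma volume provide checks, although mass includes fluid still in the gut.

**Question 3. What can she conclude from her existing data?**

Her retention figures are upper bounds. She should ask the riders about bowel movements and state what extra loss would erase any gap. A 100 ml advantage, for example, would vanish with about 110–135 g more stool per rider. If plausible water fractions give different winners, the ranking is unresolved. Evidence on this effect is thin, so she cannot apply a standard correction or assume chocolate milk is worse.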